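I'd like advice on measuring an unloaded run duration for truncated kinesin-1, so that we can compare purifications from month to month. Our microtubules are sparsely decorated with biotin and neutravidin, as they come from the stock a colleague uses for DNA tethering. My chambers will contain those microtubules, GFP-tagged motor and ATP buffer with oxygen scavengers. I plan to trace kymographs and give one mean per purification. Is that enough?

A hurried average would overestimate the duration, because the briefest runs are too short to detect. Allow for that in the fit, and your plan is sound.

A second reference is needed when motors carry cargo, since loose 3 kb DNA makes at least one truncated kinesin-1 run appreciably longer. Your chambers contain no DNA or other cargo, so every run belongs to a bare motor. Sparse biotin and neutravidin sit on the track, and bare kinesin-1 runs last about as long there as on plain microtubules. There is no second population to label.

Record GFP movies in about three independent chambers, using long microtubules and illumination gentle enough that bleaching is much slower than detachment. Choose the shortest duration you can score reliably and keep it for every purification. For exponentially distributed runs, subtract that minimum from the average of the qualifying durations. Bootstrap the runs for a confidence interval, and keep buffer and temperature constant between months.

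Report that one bare-motor mean, with its interval, for each purification.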